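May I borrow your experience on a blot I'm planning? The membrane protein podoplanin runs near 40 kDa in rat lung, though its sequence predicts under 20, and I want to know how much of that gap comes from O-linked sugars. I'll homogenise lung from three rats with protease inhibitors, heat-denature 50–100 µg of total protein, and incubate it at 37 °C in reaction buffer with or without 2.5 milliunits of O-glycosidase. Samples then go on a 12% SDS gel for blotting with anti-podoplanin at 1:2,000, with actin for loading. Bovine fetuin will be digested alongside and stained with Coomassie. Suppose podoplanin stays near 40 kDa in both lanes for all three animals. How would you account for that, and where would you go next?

The blot reports mobility, so a shift requires both that sugars are present and that the enzyme can remove them. Conventional O-glycosidase releases unsubstituted Gal-GalNAc disaccharides from serine or threonine, and sialic acid or further branching blocks it. Podoplanin is a heavily sialylated, mucin-type protein, and this digest contains no sialidase. Most chains would need to be blocked to hide a shift, and that is just what I expect here. I would therefore see the same 40 kDa band whether O-linked sugars explained most of the gap or none of it.

Fetuin won't settle this as planned, because its O-linked chains are also sialylated, so it should barely move even with fully active enzyme. Actin only checks loading.

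I also wonder how much of the gap is true mass. Acidic, heavily glycosylated proteins bind SDS unusually and migrate slowly, so even the bare polypeptide may run several kilodaltons above its prediction. That is unlikely to explain the entire gap, but it means any shift measures apparent size rather than carbohydrate weight.

I would attribute the unchanged band to sialic acid blocking digestion, with O-linked sugars still the likeliest source of most of the gap. Next I would run untreated, sialidase-only, O-glycosidase-only and combined digests for both lung and fetuin, using a broad-specificity sialidase and adding excess nonionic detergent if the denaturation includes SDS. Sialidase alone can move the band either way because it removes charge, so the telling result is a further drop with both enzymes, plausibly into the 20s of kilodaltons. If it stops partway, I would add β1,4-galactosidase and N-acetylglucosaminidase to trim branched chains, or deglycosylate chemically, comparing against unglycosylated recombinant podoplanin. If the band vanishes, I would try an antibody against the cytoplasmic tail, since the original epitope may depend on sugars.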